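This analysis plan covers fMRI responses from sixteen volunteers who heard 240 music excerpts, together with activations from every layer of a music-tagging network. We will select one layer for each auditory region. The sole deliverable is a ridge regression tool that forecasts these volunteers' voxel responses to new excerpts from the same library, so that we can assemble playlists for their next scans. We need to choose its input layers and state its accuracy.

These data arise when the same music drives voxels and network units, with some units encoding features that the voxels lack. Regression can downweight those units, while representational similarity analysis counts them against the layer. That matters when a winning layer is presented as a region's processing stage, because a highly repeatable assignment may change with the metric. Such a claim needs support from both.

Here the only product is a ridge predictor, so the task itself defines the best layer. A different winner under representational similarity would give us no reason to use a less accurate forecast. We will therefore use regression alone.

We will reserve a test set of excerpts. Within the remainder, cross-validation will select each region's layer and the ridge penalties, using time-averaged activations. We will then refit on all training excerpts, evaluate once on the test set alongside a spectrotemporal baseline, and bootstrap test excerpts for an accuracy interval. The documentation will describe the selected layers as the best inputs found for this predictor.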